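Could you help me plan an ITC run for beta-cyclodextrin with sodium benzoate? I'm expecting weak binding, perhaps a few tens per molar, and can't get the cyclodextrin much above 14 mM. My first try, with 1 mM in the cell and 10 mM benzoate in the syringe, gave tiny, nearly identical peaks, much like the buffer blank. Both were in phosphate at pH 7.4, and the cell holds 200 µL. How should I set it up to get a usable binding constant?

Keep the cyclodextrin in the cell and raise the benzoate to about 500 mM. With K around 20 per molar, your first run occupied only about 3% of the cyclodextrin, whereas this should reach roughly 60%.

- Use about 5 mM cyclodextrin, allowing for the powder's water content, typically 10 to 14%.
- Prepare both solutions in the same 50 to 100 mM phosphate, and match their pH after dissolving, because benzoic acid binds much more strongly than benzoate.
- At 25 °C, try a discarded 0.4 µL injection followed by 19 injections of 2 µL, 180 seconds apart. If the peaks overload, use smaller injections and a higher reference power.
- Run an identical benzoate-into-buffer blank and subtract it point by point, since dilution heat will be large and will vary through the run.
- Fix n at 1 and fit only K and ΔH. Expect a gentle curve with no sigmoid.

Repeat at 10 mM cyclodextrin. The corrected heats should nearly double and give a similar K, which you should report as apparent because the ionic strength rises during the run.

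If the blank dominates, try 250 mM benzoate and fit both cyclodextrin concentrations globally. Failing that, use proton NMR, following the cyclodextrin cavity protons as you add benzoate.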